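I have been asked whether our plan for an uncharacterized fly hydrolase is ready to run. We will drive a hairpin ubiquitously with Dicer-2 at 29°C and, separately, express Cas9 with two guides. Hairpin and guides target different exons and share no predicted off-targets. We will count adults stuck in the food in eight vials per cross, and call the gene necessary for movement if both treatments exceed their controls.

Most people would ask whether both reagents hit the same bystander gene, but their unrelated target sequences make that unlikely.

What bothers me is that both tests finish at one undiscriminating observation. When checks have a weak step in common, they can be wrong together, and the second adds more confidence than evidence. Antibodies from different suppliers can agree on the wrong band of a protein blot, probably because they recognise overlapping regions and stick to the same impostor.

My common step is the scoring. All sorts of injuries leave a fly in the food, so two unrelated side effects could look identical, especially with RNAi boosted this hard. We would then credit a dispensable gene with a role in movement.

The plan isn't ready, because RNAi and somatic CRISPR can both strand adults when germline nulls walk normally. I'll add two independent, sequenced frameshifting deletions and score their trans-heterozygotes at the same temperature, inverting vials before eclosion so that immobile adults get counted. If the nulls are immobile too, we can claim a requirement, ideally with rescue. If they walk, I'll run each reagent in null and wild-type backgrounds. Protection of the nulls would fit genetic compensation, while immobility with no functional target left would mark an artifact.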